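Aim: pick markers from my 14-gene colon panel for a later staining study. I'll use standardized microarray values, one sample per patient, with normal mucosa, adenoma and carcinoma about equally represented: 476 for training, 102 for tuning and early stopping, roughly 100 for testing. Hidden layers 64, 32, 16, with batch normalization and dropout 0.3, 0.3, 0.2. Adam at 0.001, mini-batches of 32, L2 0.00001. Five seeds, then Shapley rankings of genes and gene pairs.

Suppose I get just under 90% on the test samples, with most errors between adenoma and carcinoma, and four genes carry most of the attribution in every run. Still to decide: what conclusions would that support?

The network has roughly 3,800 parameters against 476 training samples, so memorisation is possible. However, at about 15 updates per epoch, early stopping can act well before it dominates, and overfitting would not inflate accuracy on untouched patients. Just under 90% on 100 samples has an uncertainty of roughly six percentage points, against a chance level of 33%. The dozen or so errors fall where biology would predict, although they imply weaker separation of adenoma from carcinoma, perhaps 80 to 85%.

Correlated genes are a second concern, because they can share or exchange Shapley credit. Arbitrary exchange should reshuffle rankings between seeds, so the same four leading in every run argues against it. The seeds share one training set, however, and low-ranked genes may still be good substitutes. The 91 pair rankings divide a smaller signal among many more candidates and are correspondingly less secure.

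The result would support concluding that the panel distinguishes the three tissue types well in samples like these, and that the model consistently relies on four genes, which are a sensible shortlist for staining. Their attributions for adenoma versus carcinoma will show which might help with the harder distinction. Claiming that four suffice would require refitting with those alone, and neither ranking establishes causation or biological interaction. Whether the proteins discriminate in tissue sections is the appropriate question for the staining study.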